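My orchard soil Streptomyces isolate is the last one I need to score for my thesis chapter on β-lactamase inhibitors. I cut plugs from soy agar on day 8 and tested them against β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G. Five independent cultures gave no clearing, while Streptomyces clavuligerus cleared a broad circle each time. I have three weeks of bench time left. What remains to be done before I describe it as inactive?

Spend that time raising the penicillin dose. Your control establishes that you can see a strong producer, but all five repeats could have missed a weak one. With so little penicillin to destroy, partly blocked β-lactamase probably still keeps the lawn alive.

Start fresh cultures and sample on day 8, plus days 4 and 12 if practical. Each time, place sibling plugs on plates with 0, 6 and 60 µg/mL penicillin G. These take 0, 10 and 100 µL of 60 mg/mL stock per 100 mL of agar. Sterile plugs should leave the lawn intact. The top dose has not been widely validated, so if growth is patchy, find the highest concentration that keeps it even.

A halo confined to the top dose points to weak or scarce inhibitor. Follow it up by testing a methanol extract for inhibition of nitrocefin hydrolysis by cell-free indicator extract, with methanol alone as the control. A halo without penicillin signals an antibiotic and leaves the question open. If nothing appears, write "not detected" and give the medium, ages and doses.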